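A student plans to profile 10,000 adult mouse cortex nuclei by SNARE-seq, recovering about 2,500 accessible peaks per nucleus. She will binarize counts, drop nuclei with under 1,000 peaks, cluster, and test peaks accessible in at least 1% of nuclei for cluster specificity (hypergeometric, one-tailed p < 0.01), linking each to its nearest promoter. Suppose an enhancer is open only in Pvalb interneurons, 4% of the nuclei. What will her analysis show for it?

A diploid nucleus has only two copies of each enhancer, and SNARE-seq recovers only a small share of the sites that are open. If a cell type has roughly 50,000 to 100,000 open sites, recovering 2,500 means detecting a typical one in about 2.5 to 5% of its nuclei.

Could combining nuclei make up for that sparsity? She has at most about 400 Pvalb nuclei, so the enhancer should appear in roughly 10 to 20. Against a near-zero background, that would easily pass the hypergeometric test. However, her 1% filter requires about 100 nuclei, or detection in a quarter of all Pvalb nuclei, which only an exceptionally strong peak would reach. Dropping low-coverage nuclei will not close that gap.

The enhancer will most likely be discarded before testing, so it will be missing from her Pvalb-specific list and receive no promoter link. She should call peaks on pooled reads from each cluster and apply the detection threshold within clusters, keeping peaks seen in a few percent of any one.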